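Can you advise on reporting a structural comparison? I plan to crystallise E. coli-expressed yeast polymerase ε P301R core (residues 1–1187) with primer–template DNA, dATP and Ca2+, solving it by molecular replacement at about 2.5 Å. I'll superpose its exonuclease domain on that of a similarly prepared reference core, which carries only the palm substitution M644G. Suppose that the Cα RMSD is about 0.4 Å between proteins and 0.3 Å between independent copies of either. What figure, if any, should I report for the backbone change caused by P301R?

Cα superposition works best on compact, rigid domains with matching residues, solved at comparable resolution. It also assumes that the reference represents the unchanged state. A whole multidomain polymerase could violate the rigidity assumption through hinge motion, but fitting only the exonuclease domain largely removes that difficulty.

The reference is not strictly wild type, so M644G could in principle contribute. However, it lies in the polymerase palm, outside the fitted domain, and the reference exonuclease sequence is native. To hide a P301R effect, it would have to produce nearly the same distortion from a distance, which is unlikely. It is a reasonable reference, provided it is named.

The next question is precision. At 2.5 Å, coordinate uncertainty is roughly a few tenths of an ångström, consistent with the 0.3 Å between copies of the same protein. The 0.4 Å therefore consists substantially of error and packing variation. Subtracting in quadrature gives about 0.26 Å, but this is fragile: rounding alone allows values from almost zero to nearly 0.4 Å, and copies sharing a crystal or refinement restraints can understate the baseline.

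Finally, a domain average can conceal a local shift. Across roughly 200 residues, a few Cα atoms moving 1–2 Å could supply the entire excess. Per-residue deviations and an omit map around residue 301 would reveal such a shift and guard against bias from the search model.

No figure should be reported as the backbone change caused by P301R. A suitable statement is: “The exonuclease domain superposes on that of the M644G reference with a Cα RMSD of about 0.4 Å, compared with about 0.3 Å between independent copies, indicating no appreciable overall backbone change at this resolution.” The number of atoms fitted should accompany it, with any local or side-chain differences described separately.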